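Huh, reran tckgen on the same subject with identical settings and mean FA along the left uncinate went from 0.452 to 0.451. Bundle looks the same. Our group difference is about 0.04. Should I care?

No. tckgen seeds randomly, and its default algorithm also samples directions randomly, so each run gives slightly different streamlines. A shift of 0.001 is ordinary, and at one fortieth of your group difference it won't affect your conclusion.

Keep your existing results and carry on. If you ever need identical reruns, set the MRTRIX_RNG_SEED environment variable to a fixed integer and use -nthreads 0.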